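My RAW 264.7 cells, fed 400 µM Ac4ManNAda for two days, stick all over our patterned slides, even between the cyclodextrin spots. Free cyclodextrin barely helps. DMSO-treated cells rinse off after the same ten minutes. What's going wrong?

My best bet is that the labeling has activated the cells and made them sticky. Binding between spots and weak competition both argue against cyclodextrin recognition, and your DMSO control points to the reagent. I'd consider these causes in order:

1. The cells are activated or stressed. This treatment raises CD11b and CD11c integrins and F-actin in RAWs without any cyclodextrin, probably through the adamantane itself. Check CD11b, CD86 and adhesion alongside cells given 400 µM amantadine (tag only) or Ac4ManNAc (sugar only) for 48 hours. A response to amantadine but not Ac4ManNAc implicates the tag. Try 25, 50, 100 and 200 µM Ac4ManNAda for 48 hours with matched DMSO, though labeling will fall too. Dying cells also release sticky DNA, so look for clumps or viability below 90%. If clumpy, add 50 µg/mL DNase I for ten minutes in buffer containing magnesium and calcium.

2. Hydrophobic sugar is carried over on the cells. Check cell-free medium containing 400 µM for crystals or droplets. Dilute the stock into warm medium with rapid mixing, and wash harvested cells three times with 1% BSA.

3. The background is poorly passivated, which only shows with stickier cells. Block with 1% heat-denatured BSA for 30 to 60 minutes, or use a fresh PEG backfill.

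The quickest way to separate these is to compare two-day-treated cells with cells given 400 µM for just ten minutes, on blocked and unblocked slides without cyclodextrin. Sticking after the brief exposure indicates carryover, since that is too short for meaningful incorporation. Sticking only after two days suggests activation, which can persist at least two days after washout. If cold buffer with 2 mM EDTA prevents sticking, suspect integrins and use it for your binding step, because adamantane binding needs no divalent cations.

Once the background is clean, repeat the competition with 2 to 5 mM β-cyclodextrin added before the cells touch the slide, as established multivalent contacts are hard to displace. Keep exposure brief because it extracts cholesterol.

If lower doses give no binding on the spots, the bulky sugar may be incorporating poorly. Fall back on 50 µM Ac4ManNAz followed by DBCO-PEG-adamantane, which also lets you verify incorporation with a DBCO dye. Those cells still carry adamantane, so recheck background sticking.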